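Annealing in DNA origami is meant to fold long strands into separate, well-formed objects. Days of slow cooling seem prudent, but folding may need only hours, and continued warmth adds aggregates, probably as finished objects adhere.

Crosslinking with diaminopropane is meant to tie polymer chains into a network. Too much of this linker lowers the softening temperature, probably because it occupies sites with rings instead of bridges. Through unrelated mechanisms, both procedures overshoot an optimum.

**Worked case**

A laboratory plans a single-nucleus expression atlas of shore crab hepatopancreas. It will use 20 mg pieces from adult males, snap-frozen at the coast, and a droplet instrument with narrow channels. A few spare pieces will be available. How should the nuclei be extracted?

The material will have been disrupted once before extraction starts, so a full-strength procedure may overshoot here too. Lengthy lysis would correspond to prolonged annealing, and detergent to excess linker. In frozen shrimp hepatopancreas, thawing in buffer is enough to free nuclei, and customary Tween-20 can make them useless, probably by damaging their exposed envelopes. For crab this is only a suspicion, but the resulting low yield could be mistaken for insufficient lysis.

Divide the spare tissue between cold salt-Tris buffer alone and the same buffer with 0.03% Tween-20. Thaw in the buffer, mince and pipette for a minute each, and pass through 40 µm and then 20 µm mesh. Stain and count smooth, free nuclei. Adopt the detergent-free version if it does as well or better, increasing disruption only if nuclei remain trapped in cells.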